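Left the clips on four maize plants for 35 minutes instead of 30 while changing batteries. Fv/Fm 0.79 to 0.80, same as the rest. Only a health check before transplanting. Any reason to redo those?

No, there's no reason to redo them. Thirty minutes is a convenient allowance for the reaction centres to reopen and most quenching to relax, and another five makes no practical difference. Values of 0.79 to 0.80 are normal for healthy maize and match your other plants, so keep the readings and go ahead with transplanting.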